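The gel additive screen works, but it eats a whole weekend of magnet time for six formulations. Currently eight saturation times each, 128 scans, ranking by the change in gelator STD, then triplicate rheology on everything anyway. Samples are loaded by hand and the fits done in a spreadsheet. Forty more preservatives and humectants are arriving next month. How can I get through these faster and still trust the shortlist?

Stop ranking on gelator STD alone. It can fall in stiffer, unchanged and softer gels, because additives can join the fibres and slow exchange, or leave more gelator dissolved. Add a fully relaxed proton spectrum with a coaxial standard: more dissolved gelator suggests softening, and less suggests stiffening. Check this against rheology for your six.

Drop to two saturation times and 64 scans, which cuts STD acquisition about eightfold and should fit all forty into roughly one weekend. Test this first on your existing data using only the points nearest 0.75 and 2 seconds. The shorter better approximates the initial slope, and the longer is a check. Keep 128 scans if 40% more noise would blur the differences.

Borrow a sample changer if possible, with automated shimming and a fixed temperature equilibration. Set the gels in their tubes, staggering preparation so that they are measured at the same age. If you must load by hand, book several daytime blocks. Replace the spreadsheet with a script using fixed integration regions, and check for overlap, since humectants give large signals.

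Include an additive-free gel at matched gelator concentration and a known active in every batch, and count only changes exceeding three standard deviations of independently prepared blanks. Reserve triplicate rheology for the best eight or so, and run single measurements on five random rejects. If any of those performs well, widen the shortlist. Humectants can alter stiffness through the solvent with little STD change, so check a few specifically.

If you only need to know mechanical performance, skip the NMR screen altogether. One short rheology run each takes two or three days in total, leaving STD for explaining the finalists, alongside wet-gel CP/MAS to test incorporation.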